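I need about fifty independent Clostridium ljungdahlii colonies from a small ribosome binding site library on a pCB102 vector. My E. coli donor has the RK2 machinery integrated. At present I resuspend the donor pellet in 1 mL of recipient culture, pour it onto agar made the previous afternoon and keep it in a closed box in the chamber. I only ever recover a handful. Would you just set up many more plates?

I would first make each mating much drier and much larger. A millilitre on new agar in a closed box stays wet, which probably prevents stable contact. It also contains few recipients, given success rates on the order of one in a million.

Use rich, drug-free 1.5% agar that has aged two weeks or spent one to two days unsealed and inverted at 37 °C, and deoxygenate it. Spin down 40 mL of recipient at OD600 0.2–0.3 and the same volume of donor at 0.2–0.5. Rinse the donor with anaerobic medium, then bring both pellets together in only about 100 µL. Spread that, skip the box, and let it dry right down during 12–20 hours at 37 °C in the chamber.

Recover the cells in 2–3 mL and embed them in selective 1.5% low-melting agarose at about 37 °C. Colonies should take three to seven days. Check several by plasmid rescue and digestion.

How much drying gains you is not well established, so try equal portions on new and dried agar, three plates each, and compare yields per recipient.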